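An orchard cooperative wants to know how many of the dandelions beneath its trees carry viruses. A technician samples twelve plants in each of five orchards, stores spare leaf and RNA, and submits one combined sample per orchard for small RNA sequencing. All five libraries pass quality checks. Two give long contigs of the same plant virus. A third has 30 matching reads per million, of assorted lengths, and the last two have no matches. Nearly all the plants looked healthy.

**Question 1. Which orchards can be recorded as having no infected plants in the sample?**

None can yet. Viral small RNAs are products of the plant's silencing response, and some infected plants make so few that even twelve together leave an excellent library looking empty. The two productive libraries cannot tell us what an infected dandelion would yield elsewhere. Healthy appearance does not settle the matter either.

**Question 2. What work turns these samples into infection counts?**

1. Retain the sixty individual extracts.
2. Build a candidate list from all contigs and previous surveys nearby, making sure that newly described regional viruses are searchable.
3. Align each library to each candidate. Note contigs, coverage and mapped reads per million total reads. Provisionally flag a virus when two of three conditions hold: a contig, coverage above 60%, and more than 200 reads per million.
4. Regardless of flags, assay all five pools for all candidates by RT-PCR, with primers checked against the assembled sequences. Skipping the three unpromising pools would preserve the very undercount this work should correct.
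5. Run positive and negative controls, confirm products by sequencing, and repeat unexpected positives from spare leaf.
6. Assay the twelve members of each RT-PCR-positive pool separately. Divide the positives by twelve and attach an exact binomial interval, for example with `binom.test(x, 12)` in R.

Until then, the empty libraries mean that sequencing did not detect the virus and the number infected is unknown.

**Question 3. If the third pool amplifies, do its untidy read lengths discredit the result?**

They do not. Plentiful 21–22 nucleotide reads across a genome support active silencing, but sparse reads of mixed lengths, or a peak at 24, also occur in RT-PCR-positive material. Weak silencing in long-standing infections is a possible but unconfirmed cause. The technician should rely on the controls, product sequence and fresh extraction, remembering that these establish the presence of viral RNA without proving replication.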